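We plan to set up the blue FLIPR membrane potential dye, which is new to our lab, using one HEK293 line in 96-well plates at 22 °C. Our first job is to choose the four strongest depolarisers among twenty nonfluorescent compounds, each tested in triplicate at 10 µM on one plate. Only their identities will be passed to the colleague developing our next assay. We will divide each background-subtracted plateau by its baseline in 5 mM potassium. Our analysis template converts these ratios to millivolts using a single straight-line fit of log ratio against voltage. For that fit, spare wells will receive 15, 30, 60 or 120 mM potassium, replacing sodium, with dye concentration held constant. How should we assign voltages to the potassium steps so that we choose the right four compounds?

What would I try first? I would use the potassium Nernst relation, although HEK293 cells also conduct other ions, so their real voltage steps are probably smaller, especially at low potassium.

Could that error change the four winners? Every compound passes through the same straight line, so its reported voltage is its log ratio minus a common intercept, divided by a common slope. Provided the slope is positive, as it should be when potassium raises fluorescence, different voltage assignments change the millivolts but preserve the order. Even a curved true response or extrapolation beyond the standards cannot make that line reorder them.

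Does it matter that the standards lose sodium while the compound wells do not? That could bias the fit, but again the same fit applies to all twenty, and only their identities are being passed on.

Could the potassium wells behave perfectly while the compound wells mislead me? They could, because only the latter contain compounds. Autofluorescence is excluded, and one cell line, one plate and baseline normalisation remove much of the other variation. A nonfluorescent compound might still quench the dye or alter its partitioning, however. That is a possible screening artefact, and no voltage assignment would correct it.

What would I do, then? I would assign nominal Nernst shifts from the 5 mM baseline, using 58.6 mV × log10(K/5) at 22 °C. For 15, 30, 60 and 120 mM, these are 58.6 × 0.477 ≈ 28 mV, 58.6 × 0.778 ≈ 46 mV, 58.6 × 1.079 ≈ 63 mV and 58.6 × 1.380 ≈ 81 mV. I would then pick the four largest mean responses. With a positive slope, I am certain these will be the same four given by the mean log ratios, so a more accurate voltage calibration would not improve the choice.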